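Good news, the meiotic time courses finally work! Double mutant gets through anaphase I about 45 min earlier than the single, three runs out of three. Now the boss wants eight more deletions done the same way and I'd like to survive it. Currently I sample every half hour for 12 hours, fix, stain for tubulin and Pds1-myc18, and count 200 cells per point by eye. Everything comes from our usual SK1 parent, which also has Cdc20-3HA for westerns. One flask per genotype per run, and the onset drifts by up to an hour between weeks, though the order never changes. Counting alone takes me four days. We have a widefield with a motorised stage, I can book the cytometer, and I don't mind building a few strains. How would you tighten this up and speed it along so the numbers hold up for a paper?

I'd switch to live imaging and time each cell from spindle pole separation to anaphase I. That removes onset drift and distinguishes faster division from earlier entry.

Build an Spc42-mCherry, GFP-Tub1 parent with untagged Pds1 and Cdc20, since tagging either can alter anaphase timing. Sharing a tag doesn't cancel its effect, because a mutant may be sensitive to a change that wild type tolerates. Check spore viability and confirm your 45 minutes in the new background before making eight deletions.

After about four hours in sporulation medium, settle cells in concanavalin A coated wells and take dim z-stacks every five minutes at 30°C. Score 50 to 100 cells per genotype, blinded, with wild type and the single mutant alongside. Use two isolates across three runs, and compare run medians.

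If imaging impairs sporulation, photograph fixed samples automatically, count in CellProfiler, and align the curves to S phase using the cytometer.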